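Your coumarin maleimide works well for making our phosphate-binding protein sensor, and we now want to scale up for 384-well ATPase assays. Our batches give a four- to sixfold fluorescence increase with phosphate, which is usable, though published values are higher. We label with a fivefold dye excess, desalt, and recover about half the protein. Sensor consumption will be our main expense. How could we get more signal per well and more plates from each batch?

Your best gain is probably removing contaminating phosphate, which raises the baseline. Treat a sample with about 200 µM 7-methylguanosine and 0.2 U/mL purine nucleoside phosphorylase. If the baseline falls, include this mop during labeling, then remove it so it cannot compete in assays.

Assuming your dye is MDCC, try 100 µM protein with 150 µM dye for 30 minutes at pH 8, without reductant. Less dye should reduce precipitation and nonspecific labeling. Follow desalting with anion exchange, pooling fractions by phosphate response, and check intact mass if it stays low.

Start with 0.5 to 1 µM sensor in 20 µL in black nonbinding plates, exciting at 430 nm and reading at 465 nm. That uses roughly 0.15 to 0.3 mg per plate. Use low-phosphate ATP and stay below half saturation.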